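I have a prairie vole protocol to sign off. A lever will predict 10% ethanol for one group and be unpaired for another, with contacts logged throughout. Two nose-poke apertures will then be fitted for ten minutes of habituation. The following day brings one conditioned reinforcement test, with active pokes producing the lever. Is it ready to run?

Most reviewers would ask whether voles simply like making a lever move, but the unpaired group controls for that. My hesitation is that the verdict depends on a single opportunity to acquire a response. Preference can lag behind the introduction of a task, and controls against false positives can't rescue a measurement made too soon. Similar counts at both apertures could lead me to write off the cue, or the species.

In rats, an ethanol cue may reinforce poking only in some later tests, and only among the lever-engaging sign-trackers. Our ten minutes offer no assurance: the first test can fail after brief habituation, and masking by exploration remains unproven. Evidence varies by laboratory, with food cues often effective straight away, so voles need their own check.

I'll amend the protocol to four daily tests without ethanol, and keep habituation free of cue and reward. Any sign-trackers will be identified beforehand for comparison with the other paired voles. I'll require group, aperture and session in one analysis, with corrected, prespecified comparisons, before we accept a negative result.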